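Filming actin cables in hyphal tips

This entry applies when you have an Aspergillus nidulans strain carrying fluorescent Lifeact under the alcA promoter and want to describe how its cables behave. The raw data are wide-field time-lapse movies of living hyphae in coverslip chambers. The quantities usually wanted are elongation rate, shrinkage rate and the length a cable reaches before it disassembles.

1. Prepare minimal medium with **2% threonine and 0.01% glucose**. The customary glycerol produces enough Lifeact to slow cable growth about sixfold, even though colonies look normal. Inducer plus a little repressor gives lower expression and largely preserves turnover.
2. Dispense the glucose carefully. Omitting it causes swollen tips and stable meshes, whereas 0.1% nearly abolishes the signal.
3. Test neighboring glucose concentrations for each new strain, and adopt the dimmest trackable condition. Standardize inoculum, volume and culture age, because glucose gets used up.
4. Incubate overnight at 28°C and image in the growth medium, so that expression is not disturbed.
5. Acquire every 100–200 ms for 30–60 s, since cables change within seconds. Calculate length change over time for in-focus cables, separately for elongation and shrinkage, and log length before disassembly.
6. Confirm lengths of about 2–5 µm and rates near 0.4–0.6 µm/s. Long, slow cables call for slightly more glucose.
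7. Where possible, run a separate GFP-tropomyosin strain in 2% glycerol. Support for this recipe is slim, and mild perturbation may persist.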